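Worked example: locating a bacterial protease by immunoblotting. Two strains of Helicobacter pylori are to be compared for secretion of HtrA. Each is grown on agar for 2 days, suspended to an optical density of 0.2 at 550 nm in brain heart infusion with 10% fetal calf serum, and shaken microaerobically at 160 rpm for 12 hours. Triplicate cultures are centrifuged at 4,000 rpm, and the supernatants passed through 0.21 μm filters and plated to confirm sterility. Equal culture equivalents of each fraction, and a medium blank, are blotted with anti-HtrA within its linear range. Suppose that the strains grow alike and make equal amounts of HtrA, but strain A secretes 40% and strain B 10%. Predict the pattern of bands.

Let's give each culture 100 units of HtrA and follow them. Strain A leaves 60 with the cells and releases 40, while strain B keeps 90 and releases 10. Because we load equal culture equivalents and stay in the linear range, band intensities should follow those amounts, unless something else differs between the lanes.

Lysis is the first candidate, since H. pylori can autolyse, and a sterile filtrate only shows that no live cells got through. Lysis would not cancel in our ratio, because it adds proportionally more to the weaker band. If 5% of cells burst in each culture, we would see 43 against 14.5, or about threefold instead of fourfold. To erase the difference, though, B would have to lose a third of its cells while A lost none. These are 12-hour cultures in rich medium, growing alike and gently spun, so that is implausible. A little lysis might soften the contrast, and probing for a strictly cytoplasmic protein would show how much.

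We should also ask how supernatants differ from pellets. They contain serum and have passed through a filter. Albumin runs somewhat above HtrA and can distort the lane or reduce transfer, while the filter could bind some protein, although serum should largely block it. Both strains' supernatants get the same treatment, so proportional losses cancel between them, even if they slightly lower the apparent secreted percentages. The medium blank reveals any serum cross-reactivity.

We therefore expect an HtrA band at roughly 50 to 55 kDa in both fractions of both strains, and none in the blank. A's supernatant band should be about four times as strong as B's, and its pellet band about two-thirds as strong. Pellet to supernatant should be near 60:40 for A and 90:10 for B, with similar summed signals.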